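Extracting DNA from a tuberculosis culture for diagnostic sequencing means delivering paired strands to a library-making enzyme. Alkaline lysis separates strands, so it looks disqualified. Some alkaline extracts nevertheless sequence well after precipitation and bead clean-up, by a mechanism that remains unknown. The general point is that knowing a treatment does damage doesn't tell you whether enough remains to detect.

**Exercise**

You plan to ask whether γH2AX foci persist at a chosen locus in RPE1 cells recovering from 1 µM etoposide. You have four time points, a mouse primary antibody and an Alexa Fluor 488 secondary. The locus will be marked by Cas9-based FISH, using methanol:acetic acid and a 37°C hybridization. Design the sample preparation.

**Solution**

The design sends a readout through chemistry that seems incompatible with it. Detectable traces often outlast such chemistry, so test before adding a workaround. Here acid corresponds to alkali, and attached antibody to the DNA that stays usable. Presuming it lost invites protective formaldehyde, which probably restricts Cas9 access.

The match is incomplete, because no clean-up restores extracted histones. Acid before staining leaves almost no γH2AX foci after mild damage. Staining completed beforehand can survive without crosslinking, with roughly unchanged counts.

Therefore fix in methanol for 5 minutes at −20°C, block in 1% BSA, and stain with primary overnight at 4°C and secondary for an hour. Only then apply fresh 1:1 methanol:acetic acid for 20 minutes at −20°C. Contrast and measured overlap can decline, so process every time point identically. Success varies among laboratories: confirm that counts after FISH match methanol-only controls at your 1 µM dose.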